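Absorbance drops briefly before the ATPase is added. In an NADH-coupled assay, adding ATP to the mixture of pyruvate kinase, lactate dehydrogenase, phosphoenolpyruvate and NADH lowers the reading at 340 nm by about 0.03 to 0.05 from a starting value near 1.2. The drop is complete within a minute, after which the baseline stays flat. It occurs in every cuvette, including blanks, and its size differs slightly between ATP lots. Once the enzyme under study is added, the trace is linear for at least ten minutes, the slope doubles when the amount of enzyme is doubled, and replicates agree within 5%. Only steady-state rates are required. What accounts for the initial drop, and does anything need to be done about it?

The drop is almost certainly due to a little ADP in your ATP, and nothing needs fixing. Pyruvate kinase converts that ADP back to ATP, and lactate dehydrogenase reduces the resulting pyruvate, oxidizing one NADH per ADP. Once the contaminant is consumed, the trace flattens. This explains both its appearance in blanks and the variation between lots.

With an extinction coefficient of 6,220 per molar per centimeter and a 1 cm path, your drop corresponds to about 5 to 8 µM ADP. At 1 mM ATP, that is under 1%, which is ordinary. Dilution may also contribute, since adding 1% of the cuvette volume lowers the reading by 0.012.

Your rates are unaffected. You still have about 185 µM NADH, and the flat baseline, linear traces and proportionality to enzyme show that the assay is working properly.

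Keep adding ATP first, wait a minute or two, then start with the ATPase and fit the linear region. Storing ATP in frozen aliquots near pH 7 will keep the drop small.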